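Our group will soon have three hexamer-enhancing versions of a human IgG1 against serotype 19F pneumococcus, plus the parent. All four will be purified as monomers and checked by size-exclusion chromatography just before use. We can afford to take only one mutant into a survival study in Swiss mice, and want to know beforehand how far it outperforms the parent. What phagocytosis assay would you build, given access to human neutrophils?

Aggregates can activate complement and spoil such comparisons, but your chromatography covers that.

Consider instead that these mutations improve one half of a partnership, while the recipient provides the other half. How much improvement is needed can vary between species, so a trial with a substitute partner may misjudge the gain.

Your recipient provides mouse complement, and the customary substitute is human serum. In it, a wild-type anti-capsular IgG1 can look close to dead despite promoting uptake in mouse serum and protecting mice. Complement probably accounts for this, on evidence from a single antibody family. Your mutant may well still win, but by much less than you had planned for.

Build the assay around 2.5% Swiss mouse serum, which is ample for human neutrophils, with 2.5% IgG- and IgM-depleted human serum in parallel. Opsonize fluorescent challenge bacteria for 20 minutes at 37°C with twofold antibody dilutions from 8 µg/mL. Add one neutrophil per ten bacteria, shake for 30 minutes, and fix. Include every antibody with each serum heat-inactivated at 56°C for 30 minutes. Choose your mutant from the mouse curves, and if its lead is narrower there, size the survival study for a smaller effect.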